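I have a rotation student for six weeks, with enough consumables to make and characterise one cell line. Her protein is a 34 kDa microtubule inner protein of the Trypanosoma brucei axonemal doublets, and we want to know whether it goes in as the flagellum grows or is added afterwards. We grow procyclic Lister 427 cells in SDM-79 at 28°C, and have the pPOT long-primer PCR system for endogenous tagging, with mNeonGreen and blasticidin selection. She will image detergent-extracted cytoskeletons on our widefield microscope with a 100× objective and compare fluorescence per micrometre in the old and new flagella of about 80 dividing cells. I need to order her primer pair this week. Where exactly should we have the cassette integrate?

If the protein goes in during growth, we expect similar fluorescence per micrometre in old and new flagella, whereas later addition should leave the new one dimmer. But our camera sees only tagged molecules that have matured and survived extraction, so we need to consider what else could change that ratio.

Slow maturation would make a new flagellum look dim. However, mNeonGreen typically matures in tens of minutes or less, while the flagellum grows over hours, so we would expect at most a modest effect concentrated near the tip. Extraction could strip protein more readily from a young axoneme, which we can check without another line. The tag might also fit poorly inside the microtubule, but nothing we know about this protein favours either end on that score.

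What does differ between the ends is the regulatory sequence we replace. We will normally tag one allele, so tagged and untagged protein compete for the same sites, and brightness depends on the tagged share available when those sites fill. Trypanosomes transcribe most genes polycistronically and regulate them largely through the 3′ UTR, and many flagellar transcripts peak while the flagellum is being built. Standard C-terminal pPOT tagging replaces that UTR. We would then risk making tagged protein steadily while the untagged supply comes in a pulse. The tagged share could vary during assembly, producing gradients or differences between flagella even with every site filled, and we might mistake those for late addition. Measuring 80 cells would not average that away.

N-terminal tagging replaces the 5′ UTR and retains the native 3′ UTR. It may still change the expression level, but a constant change largely cancels when we compare flagella within a cell. We also have no reason to expect a cleaved N-terminal targeting signal on an axonemal protein.

We can therefore be fairly confident in the N terminus, although this gene's regulation is unknown. Let's order primers that integrate the cassette at the endogenous start codon, with blasticidin resistance upstream, mNeonGreen and its linker fused in frame to the coding sequence, and the 3′ UTR untouched. She should also image some unextracted cells to check that detergent does not alter the ratio.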